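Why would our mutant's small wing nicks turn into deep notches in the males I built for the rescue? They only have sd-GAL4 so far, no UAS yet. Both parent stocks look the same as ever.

Most likely the driver itself is enhancing your mutant. sd-GAL4 is an insertion in scalloped, which is needed to make the wing margin, and it can behave as a weak sd allele. Because it's on the X, your males have no normal copy to cover it. That can be invisible in the driver stock yet produce deep notches when the margin is already compromised.

There are two other reasonable possibilities. The crosses may have brought in a modifier or a stray marker, especially Serrate on TM3, which notches wings by itself. Less likely, GAL4 protein is stressing an already sensitive wing disc.

To tell these apart:

1. Check your crossing scheme and the males' markers for TM3, Ser. If it's there, reselect or rebuild without it.

2. Look at sisters with the same mutant genotype and one copy of sd-GAL4. Mild nicks in those females fit the scalloped explanation, provided the sexes look alike in your mutant stock.

3. Cross those females to mutant males and compare mutant sons with and without the driver, scoring about 30 to 50 of each from uncrowded vials at 25°C. If both classes have deep notches, suspect background and backcross for about five generations.

4. If the notches follow the driver, put an unrelated wing driver into the mutant. Ordinary nicks point to the sd insertion, which you can confirm with an independent weak sd allele. Enhancement by both drivers suggests GAL4 itself, so try a weaker driver or a lower temperature.

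For the rescue, I'd start building with nub-GAL4 now, or C96-GAL4 if expression at the margin is enough. Avoid MS1096, since it sits in Beadex, another X-linked wing gene. If you need the sd pattern, use heterozygous females. The alternatives are insertions too, so whichever you choose, compare with mutants of the same sex carrying only that driver or only the UAS. If the driver deepens the notches and the cDNA brings them back to small nicks, comparison with the plain mutant would wrongly suggest that the cDNA did nothing. That improvement could just be a correction of the driver's enhancement, though, so look for margins closer to normal than the original nicks before claiming you've repaired the defect itself.

Photograph these wings before discarding the flies, as a confirmed interaction with scalloped would be a useful clue to what your gene does.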